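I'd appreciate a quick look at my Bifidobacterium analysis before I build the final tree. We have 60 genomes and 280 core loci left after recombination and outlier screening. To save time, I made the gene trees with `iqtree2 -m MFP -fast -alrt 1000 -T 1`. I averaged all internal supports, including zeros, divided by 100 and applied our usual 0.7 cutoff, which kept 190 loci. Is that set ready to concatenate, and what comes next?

Yes, go ahead with those 190. A cutoff like yours becomes too lenient when it is transferred to FastTree, whose SH-like supports run well above IQ-TREE's. Your command uses IQ-TREE's own fast search and still produces SH-aLRT values, so 0.7 is reasonable and needs no recalibration.

Concatenate the loci and run several independent IQ-TREE searches with model selection. Compare the best tree with one from all 280 loci, and give the program, models, cutoff and 68% retention in your methods.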